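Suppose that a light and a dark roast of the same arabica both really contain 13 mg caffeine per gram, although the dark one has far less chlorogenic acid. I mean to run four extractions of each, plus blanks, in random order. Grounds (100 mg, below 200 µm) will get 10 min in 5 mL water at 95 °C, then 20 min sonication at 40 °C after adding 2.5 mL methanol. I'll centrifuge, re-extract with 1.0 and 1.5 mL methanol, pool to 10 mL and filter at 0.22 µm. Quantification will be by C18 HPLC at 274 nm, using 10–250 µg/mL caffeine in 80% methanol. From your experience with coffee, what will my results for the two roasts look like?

Each 100 mg portion holds 1.3 mg of caffeine, giving 130 µg/mL in 10 mL, comfortably within the calibration range.

The first possible loss is on the grounds or filter. Caffeine is very soluble in hot water, survives these temperatures and leaves such fine particles quickly. The pellet might retain roughly 0.3 mL of the first 7.5 mL, or 4%, but two methanol washes recover most of that. Common filter membranes bind little caffeine from 50% methanol. Total losses should be a few percent at most.

Chlorogenic acid could matter because it complexes caffeine and absorbs at 274 nm, which might bias the light roast. However, the complex is weak and dissociates on dilution and chromatography. Co-elution could add appreciable area, but an ordinary C18 method resolves these compounds, and a peak spectrum lacking absorbance near 325 nm would confirm it.

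Finally, the standards contain 80% methanol and the extracts about 50%. With large injections, the stronger solvent can broaden or split the standard peaks. At a few microlitres, with quantification by area, the effect should be negligible.

Both roasts should therefore read close to 13 mg/g, roughly 12.5 to 13.2, with replicates agreeing within a few percent and no meaningful difference between roasts. Blanks should show no caffeine peak. The dark roast will have much smaller chlorogenic acid peaks, but essentially the same caffeine peak.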